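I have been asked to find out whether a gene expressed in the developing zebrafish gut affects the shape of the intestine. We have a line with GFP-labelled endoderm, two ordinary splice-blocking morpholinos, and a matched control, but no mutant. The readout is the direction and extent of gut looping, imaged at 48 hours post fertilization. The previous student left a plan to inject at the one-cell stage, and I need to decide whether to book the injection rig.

My first question is whether the oligo will still be active when I score. That becomes a problem in feeding experiments at about 6–8 days, when an injected dose has largely worn off. In those larvae, soaking in 20 µM morpholino can give partial knockdown in the mid-intestinal cells that take up luminal fluid.

My endpoint is 48 hours, comfortably within the usual working period of an injection. The gut is not yet taking in water through the mouth, either, so that uptake route is unavailable. The inherited plan is right, and I will book the rig.

I will calibrate the drop volume, inject a short dose series into the yolk at the one-cell stage, and keep control-injected and uninjected siblings. RT-PCR at 48 hours will tell me whether splicing has changed. I will use the lowest effective dose and score looping blind in stage-matched embryos, because general delay can resemble a gut defect. If a phenotype appears, I will check that the second oligo reproduces it and attempt an mRNA rescue.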